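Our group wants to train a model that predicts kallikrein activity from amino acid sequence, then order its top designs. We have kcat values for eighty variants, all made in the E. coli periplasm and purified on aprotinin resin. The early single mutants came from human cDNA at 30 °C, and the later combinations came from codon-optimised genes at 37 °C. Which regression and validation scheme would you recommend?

Your gene version and temperature changed exactly when you began combining mutations. Those changes alone can shift apparent kcat severalfold, even after inhibitor affinity purification, so a model could learn production history as residue interactions and still pass cross-validation. Remake the combinations in the cDNA, express them at 30 °C beside the parent, and train only on matched measurements. Avoid subtracting a batch offset, because the shift can reverse between variants. Support comes from just one protease, so gauge your own exposure by preparing a few identical variants both ways, in replicate.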